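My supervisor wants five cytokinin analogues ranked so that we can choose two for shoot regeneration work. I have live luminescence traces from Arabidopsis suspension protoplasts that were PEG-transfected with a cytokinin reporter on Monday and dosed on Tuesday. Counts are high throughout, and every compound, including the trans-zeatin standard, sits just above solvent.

I cannot rank compounds when even the standard barely registers. Monday night's luciferase buildup probably concealed most induction in cells whose own genes could still respond, and rescaling will not fix that. I will repeat this within a day, adding luciferin six hours after transfection and compounds after an hour of baseline readings. Then I will rank by post-treatment curve area, using both the ratio to solvent and the difference. Six hours is supported by only one culture, so I will first check neighboring times for the cleanest trans-zeatin response.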